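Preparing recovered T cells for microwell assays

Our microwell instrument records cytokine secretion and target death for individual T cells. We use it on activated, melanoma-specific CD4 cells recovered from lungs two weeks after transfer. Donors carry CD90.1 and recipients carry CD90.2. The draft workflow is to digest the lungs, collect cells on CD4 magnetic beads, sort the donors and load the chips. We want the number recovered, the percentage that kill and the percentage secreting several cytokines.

Microwell data come only from cells that pass through every purification step. After a week in tumour-bearing tissue, many activated donors may lack CD4 and be discarded during bead selection. These cells tend to hold more granzyme and kill better, while co-producing IFN-γ and TNF-α less often. Losing them lowers recovery and apparent killing and raises apparent polyfunctionality.

1. **Record input purity and CD4 expression.** This shows whether negative cells were already detectable before transfer.

2. **Omit the CD4 beads.** This matters most, because no later analysis can restore discarded cells.

3. **Define donors as live CD90.1-positive singlets.** Set the gate against tumour-bearing mice given no cells, and count an aliquot before sorting so that sorter losses do not affect the total.

4. **Sort donors into CD4-positive and CD4-negative tubes.** Record the negative fraction, f, before any stimulation, which can itself reduce CD4. Repeat for every tissue and harvest day.

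5. **Check spare cells.** Require TCRβ without CD8, B-cell, NK, myeloid or erythroid markers to exclude contaminants. After permeabilisation, stain for granzymes and for CD4, which tests for internalisation.

6. **Load the subsets separately.** Include cognate and irrelevant peptide conditions to establish specificity.

7. **Report both subsets and a weighted total.** The overall frequency is (1 − f) × P + f × N, where P and N are the frequencies in positive and negative cells. A simple average would misrepresent unequal subsets.

8. **Confirm killing in bulk.** Mix equal numbers of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Start with ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), where R and R₀ are surviving cognate-to-irrelevant ratios with and without effectors.

Label earlier bead-selected runs as describing CD4-positive donors only. The supporting evidence is limited to one mouse transgenic specificity, and your own f will show how much the selection matters.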